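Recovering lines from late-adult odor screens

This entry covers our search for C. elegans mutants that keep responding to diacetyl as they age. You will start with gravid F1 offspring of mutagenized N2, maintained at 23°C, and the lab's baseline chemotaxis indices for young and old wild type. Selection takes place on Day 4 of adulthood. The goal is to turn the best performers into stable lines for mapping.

1. Pilot the recovery first, because the evidence for step 3 is slim. Set up FUdR-pulsed and untreated wild type, each with and without males on Day 4. Use viable offspring per hermaphrodite and the fraction breeding to decide how many animals to select.
2. Bleach the F1 and put the eggs on seeded, drug-free NGM. This synchronizes the F2 and starts the clock.
3. At 48 hours, start 25 µM FUdR. Do not skip this to protect fertility. Although the drug prevents hatching, a one-day pulse can increase the progeny of aged hermaphrodites beyond what males alone achieve.
4. At 72 hours, wash the worms onto seeded plates lacking FUdR. Withdrawal is essential to this protocol, since no benefit is established for the continuous exposure used in aging assays.
5. At 144 hours, run a 30-minute assay with 0.01% diacetyl. Leave out sodium azide, because these animals must go on to breed.
6. Pool the responders with unmutagenized Day 1 males. Even pulsed animals need mates, as few self-sperm remain.
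7. Repeat the pulse and selection on the F2 of that cross, when recessive mutations can again be homozygous.
8. When the pool clearly beats wild type of the same age, isolate 8 to 16 animals. Retest their lines on Days 4 and 5 to confirm inheritance.
9. Assay young adults at an odor concentration giving a half-maximal response, to exclude lines that are better at every age. Measure lifespan and self-reproductive span to exclude generally slower aging.

At other temperatures, treat from roughly late L4 to young adult and redo the pilot. The dose and timing may not be optimal, and the mechanism is unknown, as is any benefit from earlier treatment or mating after Day 4. Omit the pulse when selecting self-fertile animals, and beware that it may confound germline or DNA replication phenotypes.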